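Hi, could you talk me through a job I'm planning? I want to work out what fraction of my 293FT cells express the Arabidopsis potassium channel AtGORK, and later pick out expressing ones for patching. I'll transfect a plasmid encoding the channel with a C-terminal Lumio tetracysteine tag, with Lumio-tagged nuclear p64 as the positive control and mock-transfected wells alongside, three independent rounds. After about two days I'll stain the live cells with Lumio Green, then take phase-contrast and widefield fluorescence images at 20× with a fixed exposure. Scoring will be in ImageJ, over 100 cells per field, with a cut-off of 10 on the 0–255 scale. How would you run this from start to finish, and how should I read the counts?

I'm first wondering how bright an expressing cell will be. Lumio Green is a biarsenical dye that also binds native thiols and hydrophobic sites, and stains dead cells brightly. Each GORK subunit binds one fluorophore, and a modestly expressed channel is spread thinly across membranes, so its signal could easily be smaller than the variation in background. Widefield imaging at 20× collects that background through the whole cell. Nuclear p64 concentrates its label, so it could look excellent while GORK remains invisible.

Then I question the cut-off. Ten out of 255 has no meaning independent of exposure and staining, so nearly every mock cell might pass, or nearly every GORK cell fail.

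I expect GORK and mock wells to overlap too much for trustworthy counting or patch selection. I'd therefore pilot one round, staining at 48 hours for about 30 minutes in serum-free medium, washing with a dithiol such as BAL, adding the background suppressor and excluding dead cells. I'd outline cells in phase contrast, measure background-subtracted intensities and set the threshold at the mock's 99th percentile. If p64 separates but GORK doesn't, I'd read that as expression below detection, with the fraction unknown.

For the three real rounds, unless the pilot separates clearly, I'd switch to GORK fused to Emerald GFP, score it the same way without staining, and report the percentage detectably expressing per transfection. I'd then patch healthy, isolated green cells alongside mock controls.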